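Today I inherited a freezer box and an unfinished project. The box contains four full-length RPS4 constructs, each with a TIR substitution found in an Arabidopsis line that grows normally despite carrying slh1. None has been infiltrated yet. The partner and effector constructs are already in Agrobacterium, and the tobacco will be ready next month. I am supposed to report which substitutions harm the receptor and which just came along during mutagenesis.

What would a dead patch tell me with these constructs? It would show only that the overexpressed complex can still signal. High expression might make up for a weak TIR domain, or the complex might signal differently from the domain alone. Either way, I could wrongly clear an allele.

So I need four more clones, carrying the same changes in the autoactive 1–250 fragment fused to GFP. These go in unaccompanied, with wild-type fragment and GFP controls on every leaf, for scoring near day three. The existing constructs get two treatments: RRS1-SLH1 without wild-type RRS1, and RRS1 with AvrRps4. I'll harvest blot samples from everything while the tissue is intact.

I'll fix my rule now. Normal protein with consistently reduced death in either format means impaired. If just the fragment fails, I'll write "TIR signaling defect undetected at full length." I'll reserve "possible passenger" for variants that pass both.

Little is known about whether the fragment overcalls harmless changes, so I'll look for a neutral control and request crosses for both of those categories.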